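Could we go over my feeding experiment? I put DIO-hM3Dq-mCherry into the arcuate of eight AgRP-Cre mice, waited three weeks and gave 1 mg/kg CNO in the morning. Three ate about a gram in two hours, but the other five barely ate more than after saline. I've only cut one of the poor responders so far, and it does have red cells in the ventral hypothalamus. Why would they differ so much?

Most likely, the five injections partly missed the arcuate. A gram in two hours is typical, so your dose and timing work.

1. Coverage may be poor despite some red cells. Section all eight and compare mCherry counts along both arcuates with intake. If they correlate, adjust coordinates and inject about 200 nl per side.
2. The red cells may not be AgRP neurons. Somata outside the arcuate suggest leak or ectopic Cre, so regenotype and check Agrp RNA.
3. Dosing may have failed, or stress suppressed feeding. Retest with fresh CNO after several days of handling.

Before cutting the remaining seven, give CNO without food and perfuse 90 minutes later for Fos. Few red arcuate cells indicates poor transduction, while many without Fos points to dosing.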